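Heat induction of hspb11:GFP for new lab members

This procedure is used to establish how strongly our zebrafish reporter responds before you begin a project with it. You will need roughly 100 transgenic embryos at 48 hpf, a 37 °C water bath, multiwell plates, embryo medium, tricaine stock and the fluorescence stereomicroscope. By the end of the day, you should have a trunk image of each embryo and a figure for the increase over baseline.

Leave embryos unanesthetized while they are heated, and immobilize them only when you are ready to image. Sedating them from the start makes handling easier, but it gives a false negative. The trigger appears to be the vigorous muscle activity caused by warmth.

1. **Prepare four sets of 20–30 embryos.** Use heated and unheated sets in plain medium, plus heated and unheated sets in about 640 μM tricaine. The first pair supplies your answer, and the second is a deliberate test of activity dependence.
2. **Give the heated sets one hour at 37 °C.** Use wells that allow tail flicks, and keep separate pipettes for tricaine, because this is the hour when movement matters. Rinse all sets afterward.
3. **Look for increased twitching in plain medium.** This shows that the stimulus is working. A muscle calcium indicator can back it up through stronger or more frequent spikes.
4. **Wait 4–5 hours, then anesthetize and image.** Fluorescence needs time to accumulate. Orient every trunk alike for comparable readings, and include both muscle and notochord.
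5. **Calculate heated mean ÷ unheated mean for each pair.** Matching the medium keeps drug effects on baseline out of the ratio. Expect a value above one for the plain pair and about one for the sedated pair.
6. **Inspect birefringence with polarizers.** Damage is a separate question, since short heating induces without visible injury and lengthy sedation dims birefringence without inducing.
7. **For chemicals, expose from 9 to 48 hpf under the same rules.** Find the concentration crossing a cutoff above control variation, such as 1.5-fold, and compare it with lethal levels. Allow for a downturn at high doses. Compounds that merely weaken movement may go undetected.
8. **Repeat all four sets for any new promoter or regimen, including hsp70.** The supporting evidence is confined to one line and heating schedule. Tricaine may also have other effects, so confirm mechanistic claims with another form of paralysis.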